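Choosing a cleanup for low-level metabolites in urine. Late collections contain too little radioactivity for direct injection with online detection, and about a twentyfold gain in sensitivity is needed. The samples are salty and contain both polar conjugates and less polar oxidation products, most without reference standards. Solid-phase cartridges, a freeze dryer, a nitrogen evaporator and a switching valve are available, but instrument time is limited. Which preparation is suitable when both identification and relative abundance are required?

I would use offline solid-phase extraction on a water-wettable polymeric reversed-phase cartridge, such as HLB. It desalts and concentrates a broad range of metabolites without using instrument time, and the radioactivity lets you check recovery without standards.

Start with 10 mL of centrifuged urine, pooled in proportion to the volumes excreted, and adjust it to pH 3 to 4 with formic acid to retain acidic conjugates. Condition a 500 mg cartridge with methanol and water, load at about 1 mL/min, wash with 3 to 5 mL of 0.1% formic acid and elute with two 4 mL portions of methanol. Evaporate under nitrogen at no more than 35 °C, stopping short of dryness. Make up to 400 µL, adding a little methanol first and then aqueous mobile phase, for a nominal 25-fold gain.

Count the starting urine, flow-through, wash, eluate and final solution after centrifuging, aiming for at least 90% overall recovery. Before committing the late samples, dilute an early, high-activity urine with blank urine, process it and compare the profile with a direct injection of the original. Good total recovery can hide the loss or conversion of one metabolite.

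If counts break through, reduce the load or pass the flow-through over a second cartridge, using mixed-mode ion exchange for charged metabolites, and combine the eluates. If they remain unretained, freeze-dry that fraction and extract the residue with methanol, leaving much of the salt behind. Freeze-drying whole urine concentrates the salt too, spoiling peak shape and ionization. Online trapping with the valve is better if metabolites degrade during evaporation, but costs development time.

Split the column flow between the radiodetector and MS, taking abundance from the radioactivity and identity from the spectra, and run similarly processed predose urine to exclude endogenous ions. If minor peaks are still too weak, collect fractions into plates and count offline rather than concentrating further.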